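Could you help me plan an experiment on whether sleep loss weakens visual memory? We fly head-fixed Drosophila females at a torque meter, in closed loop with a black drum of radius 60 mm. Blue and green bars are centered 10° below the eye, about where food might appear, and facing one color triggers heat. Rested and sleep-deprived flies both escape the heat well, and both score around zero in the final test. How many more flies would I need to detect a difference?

Raise the bars before adding flies. On black, colored bars at or below eye level can yield almost no memory, even when flies discriminate them and escape the heat. If rested flies remember nothing, a larger sample cannot reveal what sleep loss takes away.

1. Center the bars 20° above the eye's equator. Use four in alternating colors, each 40° wide and 20° high, spaced 90° apart. Height is radius × tan(elevation), which puts your lower edges 10.6 mm and your upper edges 34.6 mm above the eye.

2. Level every head under a scaled eyepiece, holding the clamp as it sits in the rig. Subtract upward head pitch from bar elevation to estimate frontal retinal elevation. A head glued 20° upward would undo the move. Do not simply tip heads downward instead, because that hardly shifts images at the sides.

3. Test separate groups of rested flies from −20° to +30° in 10° increments. The suggested position comes from young females of one strain in one setup, so yours may differ.

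4. Score each fly with the heat off as (safe time − punished time)/total time. Compare positions with a Kruskal-Wallis test, then confirm your choice in a new batch.

5. If memory stays weak, remeasure the geometry and run two checks. Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72) from the amplitudes at those angular periods. A value near one suggests no spontaneous pattern preference. Then low-pass filter training torque at 6 Hz, count spikes beyond three standard deviations from zero, and calculate (punished-quadrant rate − safe-quadrant rate)/overall rate. On black, this tends to peak where memory does.

6. Use the confirmation batch's mean and spread to calculate the sample needed for the smallest loss you care about. Then run both sleep conditions with identical geometry.

Your present scores leave the sleep question open.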